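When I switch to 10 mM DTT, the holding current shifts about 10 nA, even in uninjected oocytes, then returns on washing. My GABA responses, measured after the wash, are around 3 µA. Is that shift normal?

Yes, a small reversible shift like that is normal with 10 mM DTT. Since uninjected oocytes show it too, it isn't coming from your GABA receptors, and is probably a small electrode offset or a change in background conductance. At 10 nA it is about 0.3% of your response, and it has gone by the time you measure, so it needs no correction.

Carry on as you are, making the DTT fresh and measuring each response from the baseline just before GABA. If your bath grounds are bare silver chloride, put them behind 3 M KCl agar bridges, because thiols attack the coating and can cause drift over time.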